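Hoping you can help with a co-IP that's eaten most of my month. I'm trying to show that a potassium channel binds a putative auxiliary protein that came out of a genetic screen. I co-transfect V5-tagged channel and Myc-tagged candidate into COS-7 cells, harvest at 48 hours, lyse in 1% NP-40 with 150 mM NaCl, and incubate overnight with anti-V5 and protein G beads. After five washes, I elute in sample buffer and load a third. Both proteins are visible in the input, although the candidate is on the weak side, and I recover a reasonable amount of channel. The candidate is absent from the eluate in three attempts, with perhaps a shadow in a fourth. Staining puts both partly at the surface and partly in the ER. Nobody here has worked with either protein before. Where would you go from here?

I'd change the detergent first. NP-40 at 1% often separates channels from their auxiliary subunits, and an overnight incubation with five washes gives a weak complex plenty of time to fall apart.

Split one batch of cells between 1% digitonin, 0.5% DDM with 0.05% cholesteryl hemisuccinate, and your NP-40 condition. Lyse for 30 minutes on ice, clear well, bind for two hours, and do three quick washes in 0.1% digitonin or a low concentration of the matching detergent. In parallel, treat intact cells with 1 mM DSP in PBS for 30 minutes at room temperature, quench with 50 mM Tris, and lyse as usual. Keep reducing agent out until elution. Recovery in mild detergent or after crosslinking would point to a fragile complex.

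The next suspect is sensitivity. If the input is weak, a few percent co-precipitating could easily give only a shadow. Try two or three times as much candidate plasmid as channel, scale up, and load most of the eluate. Elute at 37 to 50 °C for 20 minutes with DTT, since boiling aggregates many membrane proteins. If the candidate runs near 25 or 50 kDa, use directly conjugated anti-Myc to avoid antibody chains.

Third, a tag or the antibody may obstruct binding. Try the reciprocal anti-Myc IP: real subunits can co-precipitate in only one direction, so specific recovery either way counts. Also look for comigration of both tags on blue native gels, beside untagged cells to expose nonspecific bands. If the channel band is sharp but lacks the candidate, titrate the detergent down, since it can strip one subunit while the rest stay assembled. This varies between complexes and labs, so blot for both at each dose. Only then move the tags, taking care over signal peptides and C-terminal trafficking motifs.

Include candidate without channel, an unrelated V5-tagged membrane protein and, if one exists, a known partner as a positive control. Mixing lysates from separately transfected cells tests for association after lysis. These controls matter because overexpressed proteins sharing the ER readily stick or crosslink.

If two rounds are negative, I'd switch to function, comparing current density, gating and surface expression with and without the candidate, and perhaps try proximity labelling. A genetic hit can act indirectly or need a partner that COS-7 cells lack, and overlapping staining doesn't establish binding.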